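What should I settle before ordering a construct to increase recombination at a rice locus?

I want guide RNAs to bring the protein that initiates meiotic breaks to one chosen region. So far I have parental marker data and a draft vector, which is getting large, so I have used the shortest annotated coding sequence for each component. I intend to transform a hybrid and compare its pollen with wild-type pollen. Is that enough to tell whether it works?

Best answer: Save space somewhere else, and give dCas9-SPO11-1 the full genomic SPO11-1 sequence. With the same promoter, the intron-containing form can restore fertility to rice spo11-1 nulls where the cDNA form does not. Splice isoforms or intron-dependent expression might explain this, but the cause is unsettled.

Prove your own construct in homozygous null plants, scoring seed set against dCas9 alone. Blot anther extracts as well, since SPO11-1 cleaved from the fusion could also rescue. Then screen plenty of hybrid transformants for full-length protein, accumulation of every guide and target binding by ChIP-qPCR. Very few may pass.

Your pollen comparison also needs a blend of the two parents' pollen, run at the same time. This reveals false recombinants, typically a few per thousand, which can rival the real ones. Subtract the blend's rate from both hybrid rates before dividing, and give raw and adjusted ratios with uncertainty from all three samples.

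Support for stimulation is thin and labs disagree, so retest any increase in heterozygous offspring, including siblings with the fusion but no guides.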